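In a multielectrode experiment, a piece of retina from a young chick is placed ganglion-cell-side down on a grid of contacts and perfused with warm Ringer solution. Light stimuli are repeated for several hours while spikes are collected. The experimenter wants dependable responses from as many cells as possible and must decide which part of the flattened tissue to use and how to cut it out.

Most people would first cut the largest square available and notch it for orientation, reasoning that more tissue gives more cells. That reasoning holds only if damage stays where it was made.

In bird retina, injured cells can depolarise their neighbours, which depolarise theirs in turn. The resulting spreading depression advances a few millimetres per minute, so it crosses a 3 mm piece in roughly a minute, suppressing responses as it goes. Corners tend to start these waves, even in raised magnesium, and folds are another source of injury.

The trade is therefore unequal. Removing a corner or fold costs a few cells, whereas keeping it puts every cell at risk. So choose an area that never folded, cut a piece about 2–3 mm across or smaller if needed, and round every corner before transfer. Draw its orientation on paper, and keep the edge smooth when trimming away grip marks.

How much rounding contributes, apart from magnesium and gentle handling, has not been quantified. Verify each piece by watching for a milky front and repeating a test flash.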